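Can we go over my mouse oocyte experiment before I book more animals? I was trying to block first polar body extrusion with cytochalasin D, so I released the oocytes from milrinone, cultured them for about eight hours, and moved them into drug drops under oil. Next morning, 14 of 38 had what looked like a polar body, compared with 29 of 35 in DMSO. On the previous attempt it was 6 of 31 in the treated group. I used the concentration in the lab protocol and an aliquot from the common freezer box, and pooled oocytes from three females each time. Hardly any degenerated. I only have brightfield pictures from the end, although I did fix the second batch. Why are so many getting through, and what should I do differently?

My best bet is that the drug goes on too late. Extrusion can begin around eight hours after release, so small timing shifts could explain both results. I'd consider these causes in order:

1. Some oocytes had already started extruding. Transfer at five to six hours, after the spindle has formed, and exclude any that missed germinal vesicle breakdown by two hours.
2. The oil is depleting the drug, which is lipophilic. Use 500 µl without oil in a humidified four-well dish, rinsing oocytes through drug medium first.
3. Some apparent polar bodies are blebs or fragments, which brightfield can't reliably distinguish.
4. The shared aliquot has weakened. Make fresh stock and check your dose against the usual 1 to 5 µg/ml.

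Before booking animals, stain the fixed batch with DAPI and phalloidin, plus tubulin if possible. A separate body containing chromatin indicates real extrusion, whereas blocked oocytes retain both chromosome sets, on one or two spindles. You can also test the aliquot on cultured cells, where it should disrupt stress fibres within an hour.

Then split one pool between DMSO, early drug under oil and early drug without oil, photographing at transfer and at eight hours. If oocytes still escape with fresh drug and no oil, try latrunculin A, bearing in mind that it also blocks spindle migration.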